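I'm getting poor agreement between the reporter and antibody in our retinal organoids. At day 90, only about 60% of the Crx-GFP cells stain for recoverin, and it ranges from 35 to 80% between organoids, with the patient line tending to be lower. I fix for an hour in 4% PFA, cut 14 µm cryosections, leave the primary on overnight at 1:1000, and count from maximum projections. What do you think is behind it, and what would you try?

Most likely this is real biology. Crx comes on well before recoverin, so at day 90 many GFP-positive cells are young precursors, and 60% is plausible. The patient line may be maturing more slowly. Your fixation and sectioning sound fine, but I'd check these in order:

- Maturity varies between organoids and regions. Compare well-laminated areas in morphologically matched organoids, and add day 120 and 150 samples. A delay should narrow with age.
- Maximum projections merge neighbours and obscure thin recoverin-positive cytoplasm. Recount a few existing stacks blind in single planes, using a nuclear stain to define cells.
- Weak staining could miss dim cells. Try 1:500 and 1:250 with 0.3% Triton, alongside an older organoid as a positive control. Signal fading mid-section suggests poor penetration.

The quickest staining test is to add a CRX or OTX2 antibody on adjacent sections. If nearly all GFP cells are positive and the recoverin fraction holds at higher antibody concentration, the reporter is fine and you're measuring maturation. If many lack CRX, suspect lingering GFP or ectopic expression, and use CRX staining as your denominator.

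Before calling the patient difference a phenotype, compare at least five organoids from each of three differentiations, stained together, ideally against an isogenic control.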